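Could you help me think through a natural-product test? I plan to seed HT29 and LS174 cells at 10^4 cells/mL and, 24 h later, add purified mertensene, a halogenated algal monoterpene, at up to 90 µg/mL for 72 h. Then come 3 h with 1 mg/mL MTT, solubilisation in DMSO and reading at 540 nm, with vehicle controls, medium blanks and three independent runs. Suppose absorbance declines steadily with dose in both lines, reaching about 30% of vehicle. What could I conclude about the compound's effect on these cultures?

The MTT signal reflects the total reducing activity in a well, so the first question is whether anything besides cells could produce the colour. Some natural products, particularly polyphenols and thiols, reduce MTT directly. Mertensene, however, is a halogenated hydrocarbon without such reducing groups, and it should not absorb appreciably at 540 nm. Direct reduction would also add colour as the dose rose, whereas the signal here falls. It could therefore only make the inhibition look smaller, and it would have to supply a sizeable share of the remaining 30% to alter even the estimate of potency. That is chemically unlikely.

A more relevant limit is that less formazan can mean fewer cells or less reducing activity per cell. For metabolism alone to explain the result, treated cells would have to keep multiplying normally for three days while losing about 70% of that activity. Some metabolic contribution is possible, but a smaller viable population is much the likelier main cause.

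That smaller population need not reflect killing. From this sparse seeding, vehicle cultures could undergo roughly two to three doublings in 72 h, so cells that simply stopped dividing would give roughly 12 to 25% of the control signal. A reading of 30% is thus compatible with strongly slowed growth, cell death or a mixture.

The supported conclusion is that mertensene reduces the viable, metabolically active population of both HT29 and LS174 cultures in a dose-dependent manner, lowering the MTT signal by about 70% at the highest dose after 72 h. The plan is sound for that purpose, and because the curves cross 50%, an IC50 below 90 µg/mL can be estimated for each line. A further claim that the compound kills the cells or arrests their division would need cell counts against the starting number and a marker of death.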